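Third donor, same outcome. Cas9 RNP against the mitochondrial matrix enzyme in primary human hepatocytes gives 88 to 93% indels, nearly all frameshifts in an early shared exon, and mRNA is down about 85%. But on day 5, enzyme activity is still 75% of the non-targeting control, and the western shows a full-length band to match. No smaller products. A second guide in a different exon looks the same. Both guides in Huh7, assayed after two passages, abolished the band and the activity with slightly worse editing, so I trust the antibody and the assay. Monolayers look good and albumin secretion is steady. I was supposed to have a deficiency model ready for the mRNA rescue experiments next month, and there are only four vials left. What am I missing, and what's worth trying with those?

You're most likely measuring enzyme made before the edit. Many matrix proteins last days to weeks, and while Huh7 cells dilute them by dividing, primary hepatocytes have to degrade them. Taking 75% at day 5 at face value gives a half-life of roughly 8 to 12 days, depending on how quickly the mRNA fell. That crudely predicts 25% remaining at about three weeks and 10% at four to six.

I'd put one vial now into a format that lasts that long, with the same editing conditions. Coculture with 3T3-J2 fibroblasts, ideally micropatterned, holds for four to six weeks, but needs a fibroblast-only control for enzyme background. The published five-chemical (5C) medium is simpler if you want pure monolayers for about a month. Spheroids use fewer cells, provided your lot aggregates, but mRNA delivery can be uneven.

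Sample activity and protein weekly against matched non-targeting cells, following albumin and citrate synthase as well, so that dedifferentiation or mitochondrial loss doesn't pass for knockout. Recheck indels at the end. Activity near 40% by day 14 would support slow turnover and justify starting the second vial for rescue, leaving two for repeats. A plateau with falling indels would suggest that edited cells are being lost, in which case reduce the pathway's substrate load or supply its product.

Use spare wells from the first vial to test reporter mRNA delivery at three weeks, since uptake can change with culture age, and to pilot the rescue. Also try a substrate challenge or tracer flux assay, which may expose a deficiency at 20 to 30% residual activity. More guides or siRNA won't help, because neither removes existing protein.

For next month, start the rescue in your Huh7 knockouts to establish dose, mitochondrial import and restored activity. If the primary cells lose the enzyme too slowly, fall back on patient hepatocytes or knockout iPSC-derived hepatocytes, accepting that the latter are less mature.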